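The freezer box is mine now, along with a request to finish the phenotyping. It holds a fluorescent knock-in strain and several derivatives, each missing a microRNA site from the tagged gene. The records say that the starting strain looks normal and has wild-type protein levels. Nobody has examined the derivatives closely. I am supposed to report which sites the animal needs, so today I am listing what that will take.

Every mutant I have carries the tag, which limits what a normal phenotype could mean. The records show that the fusion is abundant and adequate for development. It could still be weak enough that overproducing it does nothing visible.

My main job is therefore to recreate these exact deletions in untagged animals. Outcrossing won't shed a tag that close, so I need fresh injections. I will add a combined deletion in each background and keep both parents.

The inherited lines will supply fold derepression, which is mutant over parent fluorescence after background subtraction, in matching cells and stages. The new lines will supply the verdict on phenotype. I will grade both sets together and compare their mRNA changes by RT-qPCR. Equal derepression with fewer defects in the tagged set would point to the fusion. Before dismissing a site, I will also test whether losing it worsens a mutant lacking a parallel repressor.

I shouldn't assume the tag is guilty, since the precedent is a single protein. A moderate allele behaving identically in both backgrounds would reassure me.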